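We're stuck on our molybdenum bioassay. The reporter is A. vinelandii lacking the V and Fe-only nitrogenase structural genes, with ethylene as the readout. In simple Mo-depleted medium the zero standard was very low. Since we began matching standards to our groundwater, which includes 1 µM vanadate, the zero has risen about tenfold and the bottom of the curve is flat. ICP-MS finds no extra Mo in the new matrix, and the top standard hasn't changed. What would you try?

My best bet is that vanadate is increasing the activity of the remaining Mo nitrogenase system. Deleting the V structural genes leaves the cofactor machinery intact, and these cells accumulate NifDK even when Mo-starved, so they may load it with FeV cofactor. The mechanism is unproven, but activity with vanadate can reach roughly a tenth of the Mo-replete rate. That would raise the zero without changing the top standard.

1. Test vanadate first. Run zero standards in simple medium and the new matrix, each with and without 1 µM vanadate, in triplicate from one Mo-starved inoculum. Measure ethane too, injecting about 500 µL because it may be under 1% of the ethylene. Background that follows vanadate, with a higher ethane/ethylene ratio than the top standard, supports the hybrid explanation.
2. Check the strain. A contaminant or mix-up with intact V nitrogenase would look similar, ethane included, so use PCR to confirm the deletions and restart from a verified colony if needed.
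3. If background follows the matrix regardless of vanadate, suspect trace Mo. Check that the ICP-MS detection limit is below your lowest standard, then omit or replace components individually using acid-washed plasticware.

If vanadate is responsible, try 0, 10, 100 and 1,000 nM against your low Mo standards to see whether diluting samples removes the interference while leaving measurable Mo. Don't simply omit vanadate from the standards, since groundwater V would then read as Mo. Standard additions won't remove that bias either.

For a lasting fix, try deleting vnfE and vnfN, then retest with vanadate, since NifEN may substitute for them. Meanwhile, raise your quantification limit and measure low samples by ICP-MS.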